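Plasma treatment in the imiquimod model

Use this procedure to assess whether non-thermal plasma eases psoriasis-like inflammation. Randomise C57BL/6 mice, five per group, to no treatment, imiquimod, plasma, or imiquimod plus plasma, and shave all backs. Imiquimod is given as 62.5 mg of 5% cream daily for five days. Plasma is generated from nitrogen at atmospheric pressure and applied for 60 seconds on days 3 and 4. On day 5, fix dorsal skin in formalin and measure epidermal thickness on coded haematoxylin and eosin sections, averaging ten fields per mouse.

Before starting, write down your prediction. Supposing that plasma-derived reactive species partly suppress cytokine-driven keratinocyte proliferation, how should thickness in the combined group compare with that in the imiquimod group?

The design has no gas-only or cream-base group, so consider whether either exposure could distort this comparison. The base can irritate and thicken skin by itself, but both groups being compared receive the same amount of the same cream. It contributes to the lesion being treated and cannot create a difference between them.

The nitrogen stream does differ between the groups. To explain a thinner epidermis, however, unenergised gas would have to restrain several days of inflammatory growth in just two minutes of total exposure. Nitrogen is unreactive and already makes up most of the air over the skin. Its flow causes slight, brief cooling and drying, which is very unlikely to mimic or cancel a treatment effect.

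Predict, therefore, that the epidermis will be thinner with imiquimod plus plasma than with imiquimod alone, while remaining thicker than in untreated mice. Imiquimod activates the IL-23/IL-17 pathway, driving keratinocyte division and typically thickening the epidermis severalfold. Slowing that division means fewer cell layers accumulate by day 5. Recovery should be incomplete because suppression is partial, thickening has begun before the first exposure on day 3, and imiquimod dosing continues. Skin given plasma alone should stay close to untreated skin.

Record the expected order as imiquimod thickest, the combined group intermediate, and the other two thinnest. Test it using each mouse's ten-field average as one observation, giving five values per group.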